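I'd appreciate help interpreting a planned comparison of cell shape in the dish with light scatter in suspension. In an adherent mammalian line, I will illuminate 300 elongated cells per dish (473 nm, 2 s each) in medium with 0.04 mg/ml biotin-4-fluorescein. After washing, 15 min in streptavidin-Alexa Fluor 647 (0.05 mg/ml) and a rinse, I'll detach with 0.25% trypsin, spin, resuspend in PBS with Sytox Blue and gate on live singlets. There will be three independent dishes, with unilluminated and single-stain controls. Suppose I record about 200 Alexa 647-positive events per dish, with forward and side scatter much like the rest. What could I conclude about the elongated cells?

Let's start with what separates our tagged cells from the rest. They were elongated, but they were also illuminated, and they must keep enough label to be recognised. Trypsin cuts surface proteins, so could it strip the tag? It can remove some, but the photochemistry spreads biotin over many surface molecules, and we only need enough left to clear the unilluminated background. We recover about 200 of 300, which is reasonable after detachment, spinning and gating. Wholesale stripping has therefore not happened. The missing third would matter if it were a distinct population, but ordinary handling losses are the likelier explanation. Any tagged cells that turn negative barely affect a comparison pool of many thousands.

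Now we ask whether detachment affects both groups equally. Both get the same trypsin, but it removes the very feature we selected, because elongated and compact cells alike round up within minutes. The cytometer therefore sees roughly spherical cells, with forward scatter loosely reflecting size and refractive index, and side scatter reflecting internal structure. A long, thin cell can easily have the same volume as a compact one. This limits what we can say, although it suits a comparison of shape in the dish with scatter in suspension. We should just check that the singlet gate isn't discarding a disproportionate share of Alexa 647-positive events, since that could hide unusually large cells.

With that, we can conclude that the recovered, live, formerly elongated cells have about the same scatter as the rest once suspended. Elongation in this line is not accompanied by a large difference in apparent size or granularity, and a scatter gate would not usefully enrich for these cells. We cannot conclude that they were the same shape in the dish, that their volumes match exactly, or that they are alike in other respects.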